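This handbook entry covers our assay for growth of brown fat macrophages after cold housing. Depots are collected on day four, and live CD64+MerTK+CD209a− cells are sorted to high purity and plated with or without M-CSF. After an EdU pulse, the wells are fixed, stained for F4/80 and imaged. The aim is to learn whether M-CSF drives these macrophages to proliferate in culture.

1. Score F4/80+ cells as macrophages. In unsorted cold brown fat, dividing monocyte-derived dendritic cells share this marker and can inflate the result, but the sort has already removed them.
2. Set the threshold on wells without EdU, because these show background fluorescence.
3. Divide EdU+F4/80+ cells by all F4/80+ cells, so that wells with different cell numbers are comparable.
4. Compare treatments within each independent sort, because preparations vary.
5. Report a consistent increase as macrophage proliferation in culture, since the cells' identity is established.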